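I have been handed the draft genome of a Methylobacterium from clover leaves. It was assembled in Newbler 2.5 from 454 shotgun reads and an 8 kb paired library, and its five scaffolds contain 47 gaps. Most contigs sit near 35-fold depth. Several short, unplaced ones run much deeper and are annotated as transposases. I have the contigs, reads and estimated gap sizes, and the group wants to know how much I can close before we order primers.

If I rush and paste contigs together, I will duplicate sequence, because Newbler contigs can overlap by hundreds of bases. If I insist on overlaps that run to the very end, I will discard true bridges. Each transposase contig probably pools several loci, and its tip may continue into the flank of only one. Everywhere else, that tip will disagree. So my job is as follows.

1. I will search the 1,000 bases facing each gap against all contigs with BLASTN, on both strands. My starting cutoffs are identity above 95% and an E-value below 1e-10, on the aligned segment alone. These are only working values.

2. I will keep correctly oriented hits that extend into the gap, even with an unaligned repeat tip. Dividing depth by 35 gives approximate copy number. No tip-length limit is established, so I must inspect each alignment and see whether the tip matches another gap's flank.

3. I will search onward from each added contig until the sides meet, reusing repeats as needed.

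4. I will align the path, cut off disagreeing repeat tips and keep the unique flank there. Only then will I build the consensus, counting overlaps once. Otherwise I would import DNA from another locus.

5. Where flanks join with or without the element, I will test the insertion first, since target-site duplications can create false direct joins that survive read mapping.

6. I will compare fills with the paired-read estimates. If one is a repeat length short, I will join two copies with 50 Ns and seek correctly spaced spanning pairs, which show only that a tandem exists somewhere. If one is too long, I will seek clipped reads supporting an empty site.

7. I will retain similar partial-depth alternatives as variants, without assigning strains.

8. I will remap pairs, revisit joins below about fivefold depth, and polish repeat interiors using uniquely anchored long-insert pairs.

Unsequenced regions, ribosomal operons and long arrays of short repeats will still need primers.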